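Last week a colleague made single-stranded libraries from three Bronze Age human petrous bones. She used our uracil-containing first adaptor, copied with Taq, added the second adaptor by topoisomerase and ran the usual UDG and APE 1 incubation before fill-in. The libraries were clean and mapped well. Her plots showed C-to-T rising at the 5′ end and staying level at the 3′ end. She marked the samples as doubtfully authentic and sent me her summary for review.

Remake one library from the same extract without UDG or APE 1, using a first adaptor whose uracil is replaced by dSpacer. Do this before judging the bones. The abasic analogue holds dimers down while allowing damage at both ends to survive.

The routine incubation is the likely culprit. UDG cannot distinguish adaptor uracil from deaminated cytosine, and the Taq copy remains unfinished when digestion occurs. The result can be precisely this one-sided profile, with no warning from yield, insert size or mapping. Why the 5′ signal persists is unknown, and the supporting evidence is thin, which makes the remake a necessary check.

She should order the new adaptor short, 5′-phosphorylated and HPLC-purified. Ligation, copying and purification can stay as they are. Give the PCR mix five minutes at 72°C before denaturing, and use a polymerase that tolerates uracil. Add a blank and serial input dilutions, since dimers escape dSpacer more readily at very low input.

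If shallow sequencing shows the 3′ rise restored, she should withdraw the doubtful label and rebuild the remaining libraries.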